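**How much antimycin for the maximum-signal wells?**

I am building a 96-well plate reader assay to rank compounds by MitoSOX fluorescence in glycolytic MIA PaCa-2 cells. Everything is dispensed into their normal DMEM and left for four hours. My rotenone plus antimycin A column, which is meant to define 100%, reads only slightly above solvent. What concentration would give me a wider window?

A higher concentration probably won't widen it. Glycolytic cells can stay near baseline for as long as they have glucose. Wash those wells twice with warm PBS and apply both inhibitors for four hours in glucose-free DMEM, keeping glutamine and cystine and using dialyzed serum. Stain without glucose too. The large increase tends to need both the drugs and the withdrawal. This doesn't hold in everyone's hands, so first run drugs and solvent in each medium. Check viability in parallel, because a plate reader also counts fluorescence from dead cells.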